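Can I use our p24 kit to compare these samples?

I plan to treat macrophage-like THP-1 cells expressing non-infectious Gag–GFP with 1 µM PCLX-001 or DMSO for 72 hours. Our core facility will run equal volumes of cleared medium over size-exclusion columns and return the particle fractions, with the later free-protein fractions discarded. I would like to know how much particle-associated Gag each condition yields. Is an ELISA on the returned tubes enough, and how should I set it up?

Yes, ELISA suits those tubes.

The time to worry is when you put whole supernatant on the plate and call the result particle release. In this line, PCLX-001 roughly triples supernatant p24 even though particle release becomes undetectable. The extra signal is thought to be unassembled Gag, and the kit counts soluble and particle-associated antigen alike. Someone starting from whole medium would need to pellet it through 20% sucrose and blot for Gag.

Your samples, though, will come off a size-exclusion column with the free protein discarded. The pool that could mislead you is gone before the assay begins, however it got out of the cells. You can run the kit in the ordinary way:

1. Record the starting volume of medium and the final volume of each pooled particle fraction.
2. Add the kit's lysis reagent as directed, so that the antibodies can reach Gag inside the particles.
3. Prepare the standard curve and blanks in the same mixture of column buffer and lysis reagent as the samples.
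4. Load two or three dilutions of each sample in duplicate, with treated and DMSO samples on the same plate. Include the least dilute treated sample that the kit allows, since you should expect very little signal.
5. Follow the kit's incubation, washing and development steps, then read the plate.
6. Subtract the blank and interpolate concentrations from wells within the standard range.
7. Multiply each concentration by its dilution factor and by the fraction volume, then divide by the starting volume of medium. This gives recovered particle-associated p24 per millilitre of culture.
8. Summarize across independent cultures, and list any sample under the detection limit as below detection.

There is no need to add a sucrose spin or a blot. Compare the two conditions on the ELISA values and report them as particle-associated p24.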